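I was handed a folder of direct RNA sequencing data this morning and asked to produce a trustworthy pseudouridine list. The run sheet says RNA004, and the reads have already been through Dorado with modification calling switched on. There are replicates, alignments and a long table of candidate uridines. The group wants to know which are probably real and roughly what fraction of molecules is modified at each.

My instinct is to look for U-to-C mismatches, but that is an RNA002 habit. With this chemistry, true sites often read almost cleanly as U, so insisting on errors would lose them. I won't pad the modified count with Cs either, as those could be variants or bad mapping.

What I really need is unmodified in vitro transcribed RNA, put through the same model and thresholds. That tells me how often Dorado is fooled by each 9-mer. Until I get it, everything is provisional.

I'll drop variants and positions with fewer than 20 valid reads, counting only reference matches classified as modified or canonical. Then I'll divide modified by valid, take off the control rate for the 9-mer centred there, and rank whatever reaches 20%.

Replicates can share an artefact, so I'll save "high confidence" for passing sites backed by something independent, like chemical mapping in these cells.

Other groups have had mixed results, so I can't assume this transfers. Anyone relying on my list should test key sites with matched modified and unmodified oligos.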